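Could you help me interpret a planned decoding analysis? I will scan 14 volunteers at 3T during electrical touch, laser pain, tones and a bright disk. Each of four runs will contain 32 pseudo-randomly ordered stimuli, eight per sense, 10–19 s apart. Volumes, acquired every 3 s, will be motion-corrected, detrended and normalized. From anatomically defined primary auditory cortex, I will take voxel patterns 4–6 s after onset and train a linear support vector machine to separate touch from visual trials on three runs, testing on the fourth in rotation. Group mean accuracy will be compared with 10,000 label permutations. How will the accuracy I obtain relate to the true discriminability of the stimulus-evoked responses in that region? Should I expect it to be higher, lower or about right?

Your accuracy will depend both on how different the responses are and on how well you can measure and learn that difference. Each fold has only 48 training trials for probably hundreds of voxels. Each pattern is essentially one noisy volume, which may miss the haemodynamic peak and contains some residue of the preceding response. Voxels also average over many differently responding neurons. All of this pulls accuracy towards 50%.

Could scanner noise or classifier bias push it up instead? Noise would have to predict the labels consistently across runs. With balanced classes, pseudo-random order, an anatomical region and whole runs held out, it has little opportunity to do so. Chance fluctuations remain, roughly two percentage points in the group mean, but they go either way, and permuting labels within runs accounts for them. Stimulus-locked movement could generalize across runs, but mild touch and a disk are unlikely to produce much consistent displacement 4–6 s later.

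Expect the accuracy to be lower than the true discriminability of the responses. A significant but modest score, say 55–60%, would show that auditory cortex responses distinguish touch from vision, while giving a conservative estimate of how distinct they are.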